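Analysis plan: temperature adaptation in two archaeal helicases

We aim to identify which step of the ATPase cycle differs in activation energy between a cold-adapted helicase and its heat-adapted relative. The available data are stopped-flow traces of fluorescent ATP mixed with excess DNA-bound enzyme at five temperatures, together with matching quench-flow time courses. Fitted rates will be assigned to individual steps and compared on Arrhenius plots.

Before assigning rates, we will measure the labeled diphosphate's Kd for each enzyme-DNA complex at each temperature and calculate retention as [E]/([E] + Kd). Escaping product dims and can cancel a conformational rise, so differing retention could masquerade as differing mechanisms. Unless Kd is well below the mixed enzyme concentration throughout, we will repeat the series with a better-retained analog.

Where fluorescence and cleavage share a rate, we will test ATPγS bearing the same label. Persistence of the phase without appreciable hydrolysis will support assigning its activation energy to a pre-cleavage step.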